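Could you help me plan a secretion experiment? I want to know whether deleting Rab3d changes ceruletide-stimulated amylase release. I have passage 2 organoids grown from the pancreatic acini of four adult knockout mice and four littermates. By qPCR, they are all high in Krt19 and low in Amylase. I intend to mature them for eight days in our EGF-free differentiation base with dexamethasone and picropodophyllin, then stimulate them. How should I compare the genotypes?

Profiles like yours arise because acinar cells become duct-like during expansion. Your assay depends on how much enzyme production they regain, so change the feeding schedule first. Dexamethasone and picropodophyllin start that recovery, but leaving them in blunts the late enzyme rise. You would be comparing secretion in poorly matured cells.

1. Feed base with 10 µM dexamethasone and 0.2 µM picropodophyllin on days 0 and 2.
2. Replace all the medium on days 4 and 6 with base containing neither drug.
3. In each genotype, include base-only and continuously treated wells, and measure Amylase and Cpa1 on days 0, 4 and 8. The timing evidence is limited, so confirm it in your mice. Krt19 falls under either drug schedule and cannot tell you that cultures are ready.
4. On day 8, wash and stimulate with ceruletide or vehicle. Divide released amylase by the total in medium plus lysate, then subtract the vehicle value.
5. Compare genotypes with the mouse as the replicate. Match passages, because recovery is partial and weakens with passaging.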